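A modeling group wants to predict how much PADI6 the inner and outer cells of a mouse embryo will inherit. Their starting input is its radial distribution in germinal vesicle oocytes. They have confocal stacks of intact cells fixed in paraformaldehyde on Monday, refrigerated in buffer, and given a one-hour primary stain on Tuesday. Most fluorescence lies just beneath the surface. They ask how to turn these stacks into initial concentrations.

The night between fixation and staining is the detail that matters. An image reports where detectable protein was when antibody reached it. Treating that as the living distribution assumes that nothing changed after fixation.

For lattice proteins in paraformaldehyde-fixed whole mounts, this assumption can fail. If slow antibody entry caused the bright shell, longer incubation would fill the center. Instead, long incubation favors the shell, and so does waiting without any antibody. Elapsed time is therefore the quantity to minimize. Movement of incompletely fixed protein is the likely, though unproven, explanation.

It follows that the model needs new images made in one day. Fix fresh oocytes for 30 minutes in 4% paraformaldehyde, permeabilize for 30 minutes in 0.5% Triton X-100, and apply primary and then secondary for one hour each at room temperature, washing between steps.

On unsaturated equatorial planes, calculate R = mean cortical intensity / mean interior intensity, excluding the nucleus. R should be near one. Because findings vary among laboratories, measure R in both prompt and overnight-held cells. An increase with waiting marks an artifact. Use the prompt profiles in the model, confirming any remaining shell in sections.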